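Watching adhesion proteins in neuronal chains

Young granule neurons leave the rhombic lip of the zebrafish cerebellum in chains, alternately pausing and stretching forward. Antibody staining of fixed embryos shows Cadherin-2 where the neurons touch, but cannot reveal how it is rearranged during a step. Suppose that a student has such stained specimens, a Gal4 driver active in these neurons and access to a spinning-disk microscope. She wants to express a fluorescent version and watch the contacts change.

An added cadherin should be disconnected from both neighboring cells and the cytoskeleton. Assemble it in this order:

1. Begin with the signal peptide, prodomain and EC1.
2. Omit EC2–EC4, joining EC1 to EC5.
3. Continue through the transmembrane segment and its adjacent charged residues.
4. Put the fluorescent protein in place of the rest of the tail.

The last step is the easiest to overlook. Knowing that excess intact cadherin stalls neurons, a beginner may remove adhesion yet preserve the tail for correct targeting. That arrangement resembles a dominant negative, which can leave polarized cells stranded at the rhombic lip, probably by tying up catenins. The doubly shortened protein still associates with full-length cadherin in the same membrane, and bright neurons keep moving.

The tail's risk is inferred, without a matched comparison, and tolerance is known only for timed induction. With a continuously active driver, the student must therefore compare departure, chains, speed and heading between bright and unlabeled cells. She should also verify colocalization and co-immunoprecipitation with intact cadherin carrying another tag.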